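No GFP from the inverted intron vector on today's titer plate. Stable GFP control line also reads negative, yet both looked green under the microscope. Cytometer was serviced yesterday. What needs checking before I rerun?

Check the cytometer's blue laser and GFP detector first. A visibly green control reading negative puts the fault in acquisition or analysis, so today's result says nothing about your vector.

1. Compare the configuration with your last good run, since servicing can reset it. Confirm that the 488 nm laser is enabled, the GFP voltage is restored and you are plotting the right parameter. View today's files ungated with compensation off, because you may only need to reanalyze.

2. Run QC beads, which is the quickest way to locate a hardware fault. If only the green channel is missing, check that its bandpass filter (usually 530/30 or similar) and dichroic are in the correct slots and fully seated.

3. If all blue-excited channels are weak, ask the engineer to check alignment, power and laser delay. Normal scatter usually means the 488 nm laser is at least firing.

4. Once the beads pass, run live parental cells and the GFP line, and require their usual separation before loading the plate. If only today's prepared cells remain negative, check the fixative, as alcohol can destroy the GFP signal.

Meanwhile, photograph the wells and keep any remaining cells growing. If they are already harvested, fix in 2% formaldehyde for 15 minutes, wash and refrigerate in the dark. They will keep for a few days while you get a repair or borrow another instrument.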